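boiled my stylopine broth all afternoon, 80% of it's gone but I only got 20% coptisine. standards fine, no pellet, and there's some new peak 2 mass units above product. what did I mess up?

Probably nothing, apart from stopping before the reaction finished. Stylopine oxidizes to coptisine in two steps, and a peak 2 mass units above product fits the halfway dihydro intermediate (m/z 322, between stylopine at 324 and coptisine at 320). Close relatives like canadine mostly vanish within hours but can need about 36 hours at 98 °C to finish forming product. Stylopine's timing may differ, so run a time course. Boiling also drives out dissolved oxygen, which may slow the second step. Keep the broth, because much of the missing 60% may still convert.

1. Check that the new peak has its own retention time. Coptisine has an isotope signal at 322, but that coelutes exactly and is only a few percent of the 320 signal.

2. Reinject an old sample if one has been sitting at room temperature. More coptisine and less 322, with little change in stylopine, is good evidence that you have the intermediate.

3. Put 1 mL portions in 10 mL heat-rated screw-cap vials and heat at 95 to 98 °C for another 4, 12, 24, 36 and 48 hours. Cool, open and shake them occasionally to refresh the air. Include a nearly full vial, with room for expansion, and leave it closed for 12 hours. If it lags, oxygen is limiting, and if it keeps up, you mainly need time.

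4. Shake another portion in a loosely covered flask at 30 to 40 °C, in the dark, for a day or two. This may be slower, but it is useful if more heating costs you product.

5. Treat the rest by whichever method wins, keeping generous headspace, and stop when coptisine levels off across samples many hours apart. Weigh the vessel before and after so evaporation doesn't inflate your yield, and subtract any coptisine present before you first boiled it.

If the 322 peak won't budge, extract a small portion and try iodine in warm ethanol, a standard oxidant for these alkaloids. If it disappears without giving more coptisine, heat blank broth spiked with coptisine to see whether the product survives, and lower the temperature if it doesn't.

Don't quantify the intermediate against your coptisine curve, since their responses can differ considerably.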